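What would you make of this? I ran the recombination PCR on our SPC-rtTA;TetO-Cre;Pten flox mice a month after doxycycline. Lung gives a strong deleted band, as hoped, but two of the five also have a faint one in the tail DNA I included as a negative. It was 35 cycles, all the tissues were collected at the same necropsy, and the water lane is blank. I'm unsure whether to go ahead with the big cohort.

I'd expect to go ahead, after one quick repeat. A faint band at 35 cycles can represent very few molecules, and the short deleted product amplifies preferentially. There are two main explanations.

1. Carryover from lung at necropsy or extraction is likeliest, and a blank water lane only clears the PCR reagents. Collect tail first with a fresh blade, extract it separately from lung, and include an extraction blank.
2. Low-level recombination outside the lung is also plausible, because TetO-Cre can leak. A trace is usually tolerable for a lung study, provided you include controls of the same genotype without doxycycline.

To separate them, test fresh ear punches from a few live induced and uninduced mice, plus any uncut tail left from those two, at both 30 and 35 cycles. Run lung DNA diluted 1:10, 1:100 and 1:1,000 in Cre-negative floxed DNA alongside for scale.

If the fresh samples are clean or show only a trace, start the cohort. If the signal is substantial, check thymus, spleen and skin, since Pten loss there can cause disease, and switch to breeders whose offspring test clean. Germline deletion would give a strong band, so it doesn't fit these two, but screening the cohort's genotyping DNA for the deleted allele is a cheap way to exclude it.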